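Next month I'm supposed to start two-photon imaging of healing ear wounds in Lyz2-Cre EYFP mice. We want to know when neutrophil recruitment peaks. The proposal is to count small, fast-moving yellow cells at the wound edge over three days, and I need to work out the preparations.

I'll only count what glows. In one mammary tumor model (homozygous Cre, single EYFP, stabilized β-catenin), that means roughly a fifth of tumor neutrophils, below the lung proportion. About half of tumor monocytes and macrophages glow, versus almost all alveolar macrophages. Wounds may differ, and labs already disagree, so I'll check.

I'll digest wounds from about three mice per time point and measure YFP in live CD11b+Ly6G+ cells against Cre-negative wounds, with lung as a positive control. If coverage stays high, I'll image as proposed. Otherwise, I'll try timing the peak by Ly6G staining.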